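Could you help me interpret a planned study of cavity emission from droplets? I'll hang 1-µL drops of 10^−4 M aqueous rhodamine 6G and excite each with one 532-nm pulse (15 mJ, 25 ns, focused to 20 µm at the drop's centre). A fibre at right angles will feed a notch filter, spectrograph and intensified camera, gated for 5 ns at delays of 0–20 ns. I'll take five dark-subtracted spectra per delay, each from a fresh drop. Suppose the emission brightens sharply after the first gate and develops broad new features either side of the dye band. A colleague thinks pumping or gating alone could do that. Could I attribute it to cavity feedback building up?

I'll start with what the camera sees, which is any light that passes the notch filter during the gate, whether or not the dye emitted it. So what does this pulse do to water? Delivering 15 mJ in 25 ns gives 0.6 MW, and over a 20 µm spot that is roughly 2 × 10^11 W/cm². Nanosecond breakdown in water typically begins at roughly 10^10 to 10^11 W/cm². The curved surface may blur the focus, but I would need a large loss of intensity to feel safe, and the dye's absorption will saturate and offer little shielding.

I therefore expect a plasma. It would ignite as the pulse rises, absorb the remaining light and emit a continuum on both sides of the dye band. With no cavity at all, I would see fluorescence in the first gate, followed by sharp brightening and broad new features. Stimulated Raman scattering from water could add light near 650 nm. The gates also fall within the pump's duration, so some brightening could simply track the pulse.

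Would feedback look like this? The drop is about 1.2 mm across, so a circuit takes roughly 17 ps, and lasing should follow quickly once the pump crosses threshold. Its individual modes would probably be unresolved, but the emission should narrow within the dye's gain band. Broad emission on the blue side, where the dye reabsorbs, points the wrong way. A central focus also overlaps poorly with whispering-gallery modes at the rim.

I wouldn't attribute this result to cavity feedback. Your colleague is right, and laser-induced breakdown is the likeliest cause. I would run pure water drops identically, expecting the broad flash to persist, record the pump's time profile, and look for bubbles or shattering. To seek lasing, I would illuminate the whole drop well below breakdown and look for spectral narrowing with a threshold in output against pump energy.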